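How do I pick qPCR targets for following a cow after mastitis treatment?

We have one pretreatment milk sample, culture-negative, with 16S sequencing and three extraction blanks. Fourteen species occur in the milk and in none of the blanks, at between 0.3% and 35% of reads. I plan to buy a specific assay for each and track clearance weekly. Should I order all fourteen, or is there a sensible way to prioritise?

Best answer: Settle which species were really there first, or you may record a stray reagent molecule's disappearance as a cure. Minor kit contaminants run at about one template per amplification or below. They enter wells unpredictably, and three blanks won't catch them all.

Amplify separate portions of your blank extracts and look for a shared dominant contaminant. If there is one, go back to the full table, remove clusters under 50 reads, and shortlist the five commonest contaminants from each blank. Your benchmark is the largest share any of those holds in the milk itself.

Suppose it is 10%. Order assays for species above 10%. Species between 2% (a fifth of the benchmark) and 10% are provisional targets, as long as they appear in no blank. Skip those under 2%, accepting that you may lose a few real but scarce organisms. The one-fifth cutoff is not widely validated, so try it on a diluted mock community with uneven proportions.

If there is no steady benchmark and bacterial load is low, choose only species that recur in replicate milk PCRs and aren't attributable to the controls.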